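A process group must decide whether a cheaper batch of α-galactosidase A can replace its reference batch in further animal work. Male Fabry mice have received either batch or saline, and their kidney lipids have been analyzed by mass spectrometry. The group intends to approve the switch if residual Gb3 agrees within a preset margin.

Infused enzyme lowers non-hydroxylated Gb3 in Fabry mouse kidney but leaves mono- and di-hydroxylated Gb3 almost untouched. Call that fixed amount H and the responsive remainders A and B. Totals give the ratio (H + A)/(H + B), which approaches one as clearance improves. With H near half the untreated load, unequal batches can pass as equivalent.

Removing H recovers A/B. Therefore, measure all three classes, sum each per mouse, and require the confidence interval for the non-hydroxylated geometric mean ratio to lie within the margin. Report both hydroxylated sums separately, confirming that they match saline.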